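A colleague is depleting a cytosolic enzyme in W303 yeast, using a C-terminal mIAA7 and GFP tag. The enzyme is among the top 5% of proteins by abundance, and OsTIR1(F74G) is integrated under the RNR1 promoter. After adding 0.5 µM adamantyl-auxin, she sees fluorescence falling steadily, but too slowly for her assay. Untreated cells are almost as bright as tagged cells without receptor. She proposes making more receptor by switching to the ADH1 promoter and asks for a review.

Additional receptor speeds depletion only while receptor is in short supply. Trouble arises at very high expression, as from TDH3, which can raise basal degradation and leave more target than moderate expression does.

Her strain uses RNR1, a weak promoter, so surplus receptor is not the cause. Weak expression is also a poor match for a highly abundant enzyme. Her reading is reasonable, and she should make the switch to ADH1 as proposed.

She can then repeat her usual time course at the same dose, sampling at 0, 15, 30, 60, 90 and 120 minutes. With signal F(t) and untagged background B, the fraction left is (F(t) − B)/(F(0) − B). Her receptor-free signal, N, gives the routine check on basal loss, 1 − (F(0) − B)/(N − B).

The improvement may be modest, because an enzyme this abundant can need two hours or longer even with enough receptor. If it is still slow, she can extend treatment or try up to 5 µM adamantyl-auxin, which may help slightly. The proposed construct needs no changes.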